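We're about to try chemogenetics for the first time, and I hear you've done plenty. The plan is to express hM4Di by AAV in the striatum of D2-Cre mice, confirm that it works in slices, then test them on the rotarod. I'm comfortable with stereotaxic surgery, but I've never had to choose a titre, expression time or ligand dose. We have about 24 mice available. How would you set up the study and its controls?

I'd use four mice for a pilot, then ten with hM4Di and ten with mCherry alone, all Cre-positive and balanced for sex and litter. Give both groups ligand and vehicle, so you can separate receptor activation from drug and expression effects.

1. Use AAV5 or AAV8 carrying hSyn-DIO-hM4Di-mCherry at about 3 to 5 × 10^12 vg/ml, with a titre-matched control. Inject 500 nl per side at 100 nl/min, around AP +0.8, ML ±2.0 and DV -3.0 mm from the skull at bregma.
2. Allow four weeks for expression. Check spread and function in the pilot before injecting the rest, and add a Cre-negative littermate if possible to check for leak.
3. In slices, apply 100 nM to 1 µM deschloroclozapine (DCZ) and compare rheobase and evoked firing in labelled and unlabelled cells. Somatic effects can be modest because hM4Di acts strongly on release, so test evoked striatal IPSCs in the globus pallidus externa before concluding that it failed.
4. For behaviour, give DCZ at 0.1 mg/kg intraperitoneally, 15 minutes beforehand. CNO at 1 to 3 mg/kg, 30 minutes beforehand, is better for matching older studies, but some converts to clozapine.
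5. Habituate the mice to injections and train for three days, with three trials daily at 4 to 40 rpm over five minutes. Then test ligand and vehicle blind, in counterbalanced order, at least 48 hours apart.
6. Analyse the virus by treatment interaction, with the mouse as the unit. Map expression in every brain, using exclusion rules set beforehand. Ten per group will only detect fairly large effects.

This design tests performance. If your question is learning, give both groups ligand before every training session and drop the crossover.

Add an open field test, since inhibiting the indirect pathway should increase locomotion, which helps you interpret a flat rotarod result. Also stain for ChAT, because D2-Cre can target cholinergic interneurons.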